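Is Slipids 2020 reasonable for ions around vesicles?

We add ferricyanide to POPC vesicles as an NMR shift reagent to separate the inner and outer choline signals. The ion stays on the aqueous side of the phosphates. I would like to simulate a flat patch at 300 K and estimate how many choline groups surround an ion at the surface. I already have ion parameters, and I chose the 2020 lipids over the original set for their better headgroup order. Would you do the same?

Match the parameters to the lipid segments your solute touches. Yours stays outside the phosphates and meets choline, so yes, I would use the 2020 set.

That choice becomes risky for molecules lodged around the carbonyls. The update degrades upper sn-1 order and removes the depth difference between POPC's esters, which makes the original the better starting point down there. Neither feature enters your coordination count.

Carry on by equilibrating the plain patch with particle-mesh Ewald, Verlet lists and dispersion corrections, setting both cutoffs to 1.4 nm. Make the routine comparisons of area, thickness and headgroup order with experiment. For order, use S = ⟨3cos²θ − 1⟩/2, where θ is the tilt of each C–H bond from the normal.

Now add the salt and equilibrate again. Calculate the radial distribution of choline nitrogens around iron, and count the nitrogens inside its first minimum for each surface ion. Quote block-averaged errors and name both parameter sets, since the strength of association also depends on your ion model.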